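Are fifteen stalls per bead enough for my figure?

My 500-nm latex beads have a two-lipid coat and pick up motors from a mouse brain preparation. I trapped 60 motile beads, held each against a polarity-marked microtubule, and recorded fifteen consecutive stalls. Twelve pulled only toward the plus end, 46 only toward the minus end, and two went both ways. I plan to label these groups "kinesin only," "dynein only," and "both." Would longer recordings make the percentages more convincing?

Spend the time on new placements. Consecutive stalls keep sampling the motors on the bead's underside, so your "both" group could be far too small. A fluid coat is unlikely to rescue this, because a diffusing motor probably leaves the contact area in around ten milliseconds and needs hundreds to bind.

Allow about 45 seconds for stalls, lift the bead clear of the microtubule and coverslip, and cut the trap briefly to let it tumble. Follow it by eye, retrap it, and test it on that microtubule again. Stop and label it "both" once you have convincing stalls each way.

Your one-way beads give a plus-end probability p of about 0.2. Assuming comparable beads and independent placements, you will miss a motor with probability 0.2ⁿ + 0.8ⁿ. You need fourteen active placements to get below 5%. Even if every bead has both motors, expect only about a third to flip on the first repeat.

Until then, title your figure "Direction during one placement."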